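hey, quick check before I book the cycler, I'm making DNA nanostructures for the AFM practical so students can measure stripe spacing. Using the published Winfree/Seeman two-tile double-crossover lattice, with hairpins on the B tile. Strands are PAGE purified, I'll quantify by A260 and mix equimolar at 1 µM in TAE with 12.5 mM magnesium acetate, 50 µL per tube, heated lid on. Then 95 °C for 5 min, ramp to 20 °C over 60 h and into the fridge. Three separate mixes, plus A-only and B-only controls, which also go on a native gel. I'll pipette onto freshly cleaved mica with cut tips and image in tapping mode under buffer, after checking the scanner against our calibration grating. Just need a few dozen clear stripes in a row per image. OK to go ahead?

Following a strand through the tube, I first ask whether the heat harms it. Five minutes at 95 °C should melt unwanted structures with little damage to short DNA. The ramp then falls by about 1.25 degrees an hour, so tiles form first and their sticky ends join later, with time for incorrect contacts to release. That suits the growth of large sheets, and 12.5 mM magnesium comfortably exceeds the EDTA in ordinary TAE.

Sixty hours is a long wait for 50 µL, so evaporation could concentrate the salts. However, the heated lid limits condensation in capped tubes, and much of the run is fairly cool. Concentration errors from A260 could leave incomplete tiles that cap growing edges, but purified strands mixed this way are normally adequate for this design. In the fridge, the sticky ends become more stable. Sheets may clump somewhat, but they should remain assembled when returned to room temperature.

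Transfer is probably their roughest moment, since a sheet one helix thick can tear or fold. Cut tips reduce the shear, magnesium holds the DNA to fresh mica, and imaging under the magnesium buffer avoids drying or stripping that salt away. Tapping keeps sideways forces low. Could the lattice instead form on the mica? Some growth there is possible, but the tile geometry would set the same spacing. The single-tile controls should give no striped sheets, and the gel will show whether each tile folds.

Then I check how much order you need. Hairpins on every B tile should give stripes roughly 25 to 32 nm apart, depending on the version, which a calibrated AFM resolves readily. A few dozen require a patch roughly a micrometre long, within the normal reach of this lattice, and students can choose the best patches.

I would book the cycler and go ahead as planned. I am fairly confident, since the remaining risk is mostly time spent finding a flat sheet.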